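Labels have surfaces of their own, which can create contacts or spoil existing ones.

In nematode neurons, the fluorescent protein mNeonGreen forms nearly immobile spots by itself, probably aggregates. They occur even from a single gene copy, so modest expression is no assurance that a spot is real.

In binding assays, a dye can destabilise one of two ways that proteins fit together, making a weak mutation look like a complete block. Counting more molecules cannot help, because in both cases every replicate carries the source of the error.

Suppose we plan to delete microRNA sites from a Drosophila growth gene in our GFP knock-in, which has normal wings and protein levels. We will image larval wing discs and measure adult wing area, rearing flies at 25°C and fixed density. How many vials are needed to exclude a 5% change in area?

These vials would also share one label. Here the suspicion is lost activity: in worms, GFP weakens LIN-28 enough to hide an overexpression phenotype, despite normal appearance and abundance. If our fusion does likewise, replication will only sharpen a false negative. Settle the genotypes before the numbers.

1. Inject tagged and untagged stocks to make identical deletions, and keep both parents.
2. Measure disc expression in tagged flies, checking by RT-qPCR that mRNA responds similarly in both backgrounds.
3. Pilot wing measurements in all four genotypes. A smaller effect with GFP would suggest interference.
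4. Calculate replication from variation between untagged vials, and test the 5% limit in untagged flies.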